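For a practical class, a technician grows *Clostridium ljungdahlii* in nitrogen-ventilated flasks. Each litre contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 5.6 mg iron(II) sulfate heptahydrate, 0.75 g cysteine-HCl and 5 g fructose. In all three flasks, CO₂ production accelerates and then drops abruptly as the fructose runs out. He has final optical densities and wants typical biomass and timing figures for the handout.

**1. When would such figures understate what this organism can do?**

They do so in unsupplemented yeast extract and tryptone medium, where iron runs short and metabolic rate stalls with sugar remaining. Batches then yield less and take about twice as long.

**2. Does that apply here?**

No. His recipe includes 20 µM iron(II), and the rate rises until carbon is exhausted.

**3. How should he proceed?**

He should report the mean and standard deviation of final density and time to the drop, together with the recipe. No nutrient screen is needed.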